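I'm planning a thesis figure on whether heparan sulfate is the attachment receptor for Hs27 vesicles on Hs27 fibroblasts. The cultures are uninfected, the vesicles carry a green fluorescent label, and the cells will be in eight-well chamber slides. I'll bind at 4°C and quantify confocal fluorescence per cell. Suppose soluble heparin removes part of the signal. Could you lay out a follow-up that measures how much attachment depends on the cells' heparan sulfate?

Design the follow-up so that it can measure more binding as well as less. In this system, digesting heparan sulfate (HS) from either the cells or the vesicles increases cold attachment about 2- to 2.5-fold. That happens even though the preparations bind heparin and soluble heparin partly blocks them. Not all labs get the same result, and HS promotes attachment in some other systems, so use this plan to check the direction at your bench.

1. Assign paired digestion and mock wells on each slide, with extras for staining. Mock wells get identical buffer and handling without enzymes.
2. Treat the digestion wells for one hour at 37°C with 1.2 milliunits/mL heparinase I plus 0.6 milliunits/mL heparinase III.
3. Confirm by immunostaining that the extra treated wells have lost HS.
4. Chill the slides, and give both conditions 5 × 10^10 labeled vesicles/mL for one hour at 4°C. Wash and fix them alike.
5. Look at both conditions before choosing the gain. This is where to take most care, because a control set near the detector's ceiling leaves a doubling nowhere to register. Keep the brightest wells unsaturated, with range for a several-fold increase and for a decrease.
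6. Acquire paired repeats without changing the settings. For each pair, divide background-corrected fluorescence per cell in the digested well by that in the mock well.

A ratio consistently below one supports a contribution of HS to attachment, while a ratio above one means digestion favors attachment. An increase would not identify its own cause. HS might repel negatively charged surfaces or cover better sites, or the enzyme treatment might itself make surfaces stickier.

Make the digestion ratio your main panel, and present heparin competition beside it as a separate observation.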